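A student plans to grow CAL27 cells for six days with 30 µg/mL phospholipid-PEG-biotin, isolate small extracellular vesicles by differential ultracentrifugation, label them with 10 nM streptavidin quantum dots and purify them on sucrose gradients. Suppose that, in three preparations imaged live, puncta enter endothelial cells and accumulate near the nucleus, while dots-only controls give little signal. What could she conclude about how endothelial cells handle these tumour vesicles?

I first ask what separates her sample from the dots-only control. Besides vesicles, it could contain residual biotin lipid, as micelles or attached to serum particles, which might carry dots into cells. To explain the result, those carriers would have to supply much of the signal after both pelleting and density purification. Small micelles pellet poorly and most lipoproteins band at different densities, so I think that unlikely, provided the serum was vesicle-depleted. Cell-free medium with the lipid, processed identically, would check it.

The labelled vesicles also differ from native ones by carrying PEG and multivalent dots, an effect that the control cannot cancel. This could shift uptake rates or receptor use. However, endocytosis followed by inward transport is ordinary behaviour for small vesicles, so the label is unlikely to have created the whole pattern.

Finally, I remember that she is following a durable surface label. Dots can persist after a vesicle has fused or been digested, which matters increasingly at late times, although it does not undo the evidence of entry.

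I think she can conclude that endothelial cells internalise the labelled CAL27 vesicles and transport the vesicle-derived label to the perinuclear region, most likely in late endosomes and lysosomes. Optical sections and compartment markers would confirm that location. The images do not establish that the vesicles remain intact, release cargo or deliver anything to the nucleus, and any uptake rates apply to the labelled preparation.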